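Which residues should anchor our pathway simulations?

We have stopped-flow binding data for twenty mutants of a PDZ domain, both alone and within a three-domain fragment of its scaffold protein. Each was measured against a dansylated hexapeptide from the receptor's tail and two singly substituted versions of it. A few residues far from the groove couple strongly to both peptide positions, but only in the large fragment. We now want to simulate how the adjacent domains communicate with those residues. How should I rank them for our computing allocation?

Before ranking anything, remeasure both constructs with a longer peptide, extended to perhaps fifteen residues with the receptor's own sequence and carrying the same substitutions. A coupling describes the entire complex, peptide and dye included. Strong distal couplings can vanish on extension, leaving the two maps more alike, so you could spend your allocation on a pathway peculiar to the hexapeptide. This can happen while affinity barely moves. Agreement between your two positions is no protection either, because both sit in the same short ligand.

If protein is scarce, cover your candidates and a few residues with near-zero coupling. Then work through the data as follows.

1. Inspect the traces in every condition. A short labeled peptide may show two conformations where a long one gives a single phase. Take Kd = koff/kon from phases of the same conformation, and say which you chose.

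2. Compute each coupling as RT ln[(Kp × Kl)/(Kw × Kpl)], using the Kd values for the protein mutant (p), ligand mutant (l), wild-type pair (w), and double mutant (pl). State that negative means binding is weakened more than additively, since some authors reverse the sign.

3. For each residue and peptide, subtract the lone domain's coupling from the fragment's. Propagate errors and repeat several whole cycles. Even at about 0.1 kcal/mol error per coupling, differences under 0.2–0.3 kcal/mol are unconvincing.

4. Build your simulations around differences that survive at both lengths. Report those that disappear as specific to the hexapeptide complex. If you cannot add a peptide, name the length and label in your conclusion and make no residue-level claims of rewiring.

Extension also moves the dansyl group, so a lost coupling is not proven to be an artifact. To separate dye from length, relocate the dye or measure both peptides unlabeled by competition. Evidence on length effects is narrow, and only your own comparison will give their size and direction in this domain.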